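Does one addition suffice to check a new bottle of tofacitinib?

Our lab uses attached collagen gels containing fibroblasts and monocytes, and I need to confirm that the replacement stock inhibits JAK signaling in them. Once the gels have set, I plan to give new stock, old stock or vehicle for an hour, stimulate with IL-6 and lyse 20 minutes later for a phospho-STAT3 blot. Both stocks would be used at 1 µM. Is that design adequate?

Yes. Extra addition times matter when the outcome develops over days, as with spontaneous contraction of these co-cultures, where tofacitinib at setup can fail although a first dose at 24 h works. You supply the cytokine yourself and collect everything within 80 minutes of dosing, so there is no later signaling phase to miss. Use the single pretreatment as planned. Include unstimulated gels, normalize phospho-STAT3 to total STAT3 and compare both stocks with stimulated vehicle. Similar suppression shows that the new bottle is active at your working concentration.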